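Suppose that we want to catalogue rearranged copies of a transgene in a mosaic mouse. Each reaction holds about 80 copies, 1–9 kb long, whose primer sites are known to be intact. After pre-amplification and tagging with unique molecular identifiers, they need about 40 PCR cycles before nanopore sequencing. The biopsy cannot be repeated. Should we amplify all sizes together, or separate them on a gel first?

Primer mismatch is the usual worry with rearranged DNA, but these sites are intact. The choice turns on a forecast about unequal competitors that are copied many times over.

Such forecasts raise a guessed advantage to a high power, which magnifies any error and assumes that the advantage persists even if the process is stopped and refreshed. Here, gains of 1.9 per cycle for short copies and 1.5 for long ones predict a roughly 10,000-fold imbalance. Believing this, we would risk irreplaceable molecules on a gel, perhaps needlessly.

For proviruses in human DNA, that forecast is far too pessimistic when the PCR is divided: products of 0.7–10 kb persist, with enough yield for a library. Fresh reagents and removal of primer artifacts are probably responsible. Mouse DNA needs a pilot, but keeping the sizes together is the way to try first. Run four rounds of ten cycles with LongAmp Taq, extending for ten minutes at 65°C. Between rounds, clean with 1.0× beads, elute in 30 µl and carry 10 µl into fresh mix. Compare deduplicated lengths with a small limiting-dilution set, and use the gel only if long copies are missing.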